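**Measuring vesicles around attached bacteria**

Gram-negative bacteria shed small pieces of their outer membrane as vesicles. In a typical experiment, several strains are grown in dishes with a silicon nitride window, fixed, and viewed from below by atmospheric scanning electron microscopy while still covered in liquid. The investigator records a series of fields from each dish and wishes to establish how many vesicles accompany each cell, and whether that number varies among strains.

Counterstain the membranes before counting. After cationic Nanogold and enhancement, apply osmium tetroxide with ferricyanide, thiocarbohydrazide, osmium again, uranyl acetate and lead citrate, working in a fume hood and washing after each. This modified NCMIR stain builds up metal in the lipid. Gold alone outlines cells and filaments but can leave vesicles indistinct, probably because they carry too little label, so attractive images may conceal strain differences. The evidence is qualitative and limited to one species. Before accepting low counts, check that purified vesicles are visible, comparing dishes with and without counterstain.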